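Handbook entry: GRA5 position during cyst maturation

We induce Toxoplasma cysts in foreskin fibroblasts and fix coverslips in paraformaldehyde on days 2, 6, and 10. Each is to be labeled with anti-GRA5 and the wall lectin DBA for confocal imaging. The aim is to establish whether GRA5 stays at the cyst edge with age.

1. Prepare parallel coverslips at every age, because detergent sensitivity changes as cysts mature.
2. Give one 0.01% saponin for 10 minutes, wash, and use only detergent-free buffers afterward. Leaving saponin in can strip GRA5 from mature cysts, mimicking inward movement.
3. Block and stain two others in continuous 0.01% saponin or 0.2% Triton X-100. The pulse leaves walls DBA-negative on days 1 to 3, so these provide wall access.
4. Compare treatments within each age. If the GRA5 rim survives only the pulse, suspect extraction.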